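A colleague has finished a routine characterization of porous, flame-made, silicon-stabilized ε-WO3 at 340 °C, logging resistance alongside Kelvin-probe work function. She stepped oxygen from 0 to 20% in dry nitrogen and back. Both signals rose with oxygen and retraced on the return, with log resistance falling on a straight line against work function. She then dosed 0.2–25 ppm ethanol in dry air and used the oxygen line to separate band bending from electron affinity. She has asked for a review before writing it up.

Keep the oxygen calibration and write up the analysis as it stands. The time to set such a calibration aside is when the oxygen points fail to define a line. That can happen on flame-made, undoped γ-WO3 at sensing temperature, where the relation can be non-monotonic, perhaps because molecular oxygen changes surface dipoles without a matching change in resistance. There, the slope of the analyte series at fixed oxygen says more about transduction. Her film is a different phase, and its oxygen response is rising, reversible and log-linear, which is exactly what a reference needs.

The write-up should follow the standard sequence.

1. Show resistance R and work function φ separately against oxygen, including the return steps.
2. Express both relative to dry air, and fit the oxygen data to ln(R/R_air) = Δφ/(m_ref·kT). At 340 °C, kT is 52.8 meV. Quote m_ref with its uncertainty.
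3. Fit the ethanol points separately with the same equation, and show their slope factor and residuals beside the reference.
4. Convert each ethanol resistance to band bending with qΔVs = m_ref·kT·ln(R/R_air).
5. Subtract to obtain the affinity change, Δχ = Δφ − qΔVs, stating the usual assumption that the bulk Fermi position is unchanged.
6. Compare each difference with the probe's noise floor and the uncertainty of the reference line.

Ethanol points that lie on the line within error are consistent with band bending alone. Any clear departure can be reported, although assigning it to a particular cause needs spectroscopic support, since charge entering subsurface states could also produce one.

She should repeat the oxygen series if she changes phase or composition. For this film, the reference she already has is sound.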